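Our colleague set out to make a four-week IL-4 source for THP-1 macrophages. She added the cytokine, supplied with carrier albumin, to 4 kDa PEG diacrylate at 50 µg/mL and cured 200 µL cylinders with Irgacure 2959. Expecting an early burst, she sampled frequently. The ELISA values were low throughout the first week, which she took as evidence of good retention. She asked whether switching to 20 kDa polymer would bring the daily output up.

Low readings do not show that usable IL-4 remains inside. Light and initiator together can eliminate nearly all detectable cytokine at this loading, probably through radical damage or attachment to the network. A wider mesh would reverse neither. Albumin cannot be assumed to protect it, and a trial with concentrated model protein would mask the loss. The mechanism is unsettled, but she can check the cure's effect by assaying IL-4 solutions irradiated with and without Irgacure.

Our main recommendation is to let IL-4 meet the gel only after curing and washing. She should also include 3-sulfopropyl acrylate potassium salt (SPAK), because its fixed negative charges turn a brief discharge of this basic protein into weeks of release.

To prepare the cylinders, she should dissolve the initiator to 0.5% w/v in PBS at 70 °C away from light. Once it is cool, she adds her existing polymer to 10% and SPAK to 5%, then cures at 365 nm for ten minutes without oxygen. Each cylinder needs five days in 10 mL PBS at 37 °C and will gain roughly half its weight or a little more. Sterilisation and three rinses follow.

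Loading takes 24 hours at 37 °C in 1 mL of 2 µg/mL IL-4. Uptake equals the 2 µg supplied less the amount in the spent solution and any rinses, corrected using a parallel gel-free tube.

Release should be followed in 4 mL serum-containing medium, renewed entirely at hours 2, 4 and 6, each day until day five, and every two to five days thereafter. Adding up concentration times volume and dividing by uptake gives cumulative fractional release. If individual collections miss her cells' requirement, she can change the loading concentration for dose or SPAK for longevity.

Lastly, her macrophages should receive day-28 medium alongside matched fresh cytokine and blank-cylinder medium. That will test activity in culture, which is as far as the evidence for this approach extends.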